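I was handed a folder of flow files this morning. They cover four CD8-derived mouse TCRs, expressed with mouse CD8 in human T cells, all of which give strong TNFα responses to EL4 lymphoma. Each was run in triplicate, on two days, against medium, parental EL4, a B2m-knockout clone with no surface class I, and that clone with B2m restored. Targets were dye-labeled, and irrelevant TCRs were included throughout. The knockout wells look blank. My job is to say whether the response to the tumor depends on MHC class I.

Can I trust blank TNFα wells? I would hesitate if these were normal splenocytes and I were being asked to declare the receptors tumor-specific. Normal cells probably display small amounts of antigen, which can produce obvious CD107a staining while TNFα hardly moves.

But these targets lack B2m. The presenting molecule has been removed from their surface, and I am asking whether a strong response that I can already measure disappears with it. Nothing rests on detecting faint recognition of healthy cells. TNFα suits the job, so I will analyze the files as they are.

First I'll select live, single, dye-negative human cells that carry mouse TCRβ and mouse CD8. I'll draw the TNFα gate from the negative controls and hold it fixed across targets within each day. I should also check that the blank wells contain plenty of viable T cells, since a pipetting failure would look blank too.

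Next I'll work out background for every receptor and target. That is whichever is higher, the same receptor in medium or the irrelevant receptors on that target. I'll subtract it from the percentage of TNFα-positive cells and count a response when the remainder exceeds three standard deviations of the negative controls on both days.

Then I'll put the three target lines side by side. I want to see a response to the parent, loss on the knockout and recovery when B2m is restored. Recovery matters because a single clone could have lost the antigen for unrelated reasons. If it doesn't occur, I'll check class I expression on the restored line and leave that receptor unresolved.

For each receptor with the full pattern, I'll report that its tumor response requires B2m-dependent class I presentation. That answers what I was asked, and I see no reason to repeat the cocultures with a degranulation stain.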